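Seeing intact chromosomes in the first meiotic division, a hasty observer would declare an Arabidopsis mutant's DNA breaks repaired. Yet fragments can emerge in the second division, probably because sister chromatids held the pieces together until then.

Long nerve branches in ageing mutant flies invite the same error. The usual stain marks membrane whether or not synapses survive on it, so decline goes unnoticed. Each appearance outlasts a failure in what it supposedly reports.

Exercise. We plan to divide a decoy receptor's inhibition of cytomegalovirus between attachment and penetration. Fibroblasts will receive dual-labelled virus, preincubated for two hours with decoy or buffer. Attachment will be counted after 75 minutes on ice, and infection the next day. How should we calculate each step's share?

Solution. The calculation would treat mere presence as a finished step, which inflates success. Particles on cold cells, probably only tethered, correspond to the unbroken-looking chromosomes and long branches. Any failure to attach firmly would be charged to penetration.

These measurements cannot supply the shares, because unchanged cold binding can accompany halved retention at 37°C, at least with one inhibitor. Add a 20-minute exposure at 37°C, followed by 100 minutes in medium with the same treatment. From those cells, calculate treated-to-control ratios for total particles per cell (A) and for the fraction of capsids lacking envelope (P). Report A for attachment and P for penetration, and compare A × P with relative infection.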